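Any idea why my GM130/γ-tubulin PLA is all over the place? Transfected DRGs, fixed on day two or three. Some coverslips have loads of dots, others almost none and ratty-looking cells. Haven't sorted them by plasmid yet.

My best bet is culture health, since the low counts come with ratty cells and dying neurons break up their Golgi. Score health blind, then sort by plasmid, day and prep, and compare untransfected neighbours. Compare within each day, since γ-tubulin recruitment to the Golgi can be transient.

- If the neighbours look bad too, suspect the prep or electroporation. Use endotoxin-free DNA, plate more densely and fix on day two.
- If only cells expressing one plasmid suffer, suspect construct toxicity and halve the DNA. The Golgi-binding AKAP9 fragment can kill adult rat DRG neurons over days, so if you use it, fix at 24 hours and use CRISPR knockout for later points. Fewer dots in healthy expressers could be real.
- If cells looked fine before fixation, suspect drying or rough washes. Use a humid chamber and keep coverslips covered with reagent.

Next time, process everything together with single-primary controls, since high counts can be background. If it still varies, check both antibodies by ordinary immunofluorescence with the same fixation.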